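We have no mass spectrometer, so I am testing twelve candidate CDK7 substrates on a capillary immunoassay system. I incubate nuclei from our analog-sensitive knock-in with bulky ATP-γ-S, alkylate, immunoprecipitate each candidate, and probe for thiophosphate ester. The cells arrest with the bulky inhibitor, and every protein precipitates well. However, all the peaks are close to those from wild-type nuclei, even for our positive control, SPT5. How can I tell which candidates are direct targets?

Best answer: The natural first move is to keep the line and lengthen the exposure, since the arrest seems to vouch for the cells. That raises background along with signal. Arrest only tells you that the inhibitor blocks the kinase, and the same kinase can deposit too little label to detect. With SPT5 at background, your negatives mean nothing yet.

Instead, supply more analog-sensitive CDK7 from a tagged construct in the knock-in cells. Measure the rise in CDK7 protein, then pull down the tag and probe for cyclin H and MAT1, because the added subunit needs its partners to work.

Next, label nuclei from the new and original lines side by side. Include wild-type nuclei with analog and overexpressing nuclei with plain ATP. Return to your panel when total specific labeling clearly increases and SPT5 becomes positive. Experience with this remedy is narrow, so that comparison is your evidence that it suits CDK7.

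Abundant kinase may modify proteins it normally ignores. Follow up positives with purified enzyme and with inhibition in cells expressing native amounts, and leave the negatives unresolved.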